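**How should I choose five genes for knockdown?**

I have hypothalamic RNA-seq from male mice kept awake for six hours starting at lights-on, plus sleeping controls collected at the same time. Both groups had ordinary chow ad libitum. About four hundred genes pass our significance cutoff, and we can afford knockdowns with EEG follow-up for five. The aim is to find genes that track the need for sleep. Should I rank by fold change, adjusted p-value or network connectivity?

**Best answer**

Any of those rankings could spend your budget on feeding genes. Your protocol can leave mice about 5% lighter despite the chow, and the hypothalamus responds to energy shortage. It doesn't necessarily happen everywhere: results are mixed, and eating ranges from no change to more than twice normal. Test your setup before choosing.

1. Repeat the procedure in a small cohort, measuring food eaten minus spillage in both groups. Weigh every mouse at your collection hour on two baseline days and after treatment, and use its own baseline average as the reference. Everything else depends on this step.
2. Where deprived mice overeat, rerun with intake matched or both groups unfed. Look at their weights anyway, as they could still be running short.
3. Where they lose weight, don't rely on pair-feeding, since the sleepers need less energy. Use fed sleepers, fed deprived mice, and sleepers fasted for the same six hours, all in home cages with water.
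4. Try the fast beforehand and adjust it to produce an equal loss. Use your EEG rig to see whether hunger keeps those mice awake.
5. For a rough size of the food gap, fit intake = a + b × minutes awake to hourly baseline records. Add up predicted minus observed intake across the deprivation.
6. If weight fell, consider also giving deprived mice a palatable supplement, with sleepers on the same diet. Make sure it actually stops the loss.
7. Harvest at one circadian time with no refeeding, since rebound eating muddies recovery samples. Assay corticosterone, which rises with both fasting and handling. This design doesn't remove handling stress.

Now remeasure your candidates. Choose five that differ between deprived mice and each sleeping group in direct tests, preferably ones that survive supplementation, and rank those by effect size. Demote genes that fasting moves similarly.

How much the deficit contributes to hypothalamic expression is untested, and these controls still need validating, so many of your hits may stand. Checking costs much less than five misdirected knockdowns.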